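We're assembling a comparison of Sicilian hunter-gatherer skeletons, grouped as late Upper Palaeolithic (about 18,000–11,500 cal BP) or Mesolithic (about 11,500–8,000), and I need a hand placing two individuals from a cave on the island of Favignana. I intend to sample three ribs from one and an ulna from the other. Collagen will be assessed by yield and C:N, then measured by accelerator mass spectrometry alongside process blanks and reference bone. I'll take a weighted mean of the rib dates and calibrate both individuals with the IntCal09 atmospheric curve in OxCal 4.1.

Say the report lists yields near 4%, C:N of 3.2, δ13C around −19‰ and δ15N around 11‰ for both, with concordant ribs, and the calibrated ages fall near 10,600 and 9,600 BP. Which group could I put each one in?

The carbon in this collagen came mostly from protein eaten over years to decades, and on Favignana some could have been seafood, already looking roughly 400 radiocarbon years old when swallowed. An atmospheric curve would read that as extra age. However, collagen from a Mediterranean terrestrial diet sits around −20 to −19‰, against roughly −12‰ for a fully marine one. Your values suggest mainly land-based protein, with δ15N of 11‰ compatible with plenty of meat and a little seafood. A marine share of roughly 10–20% would add only about 40–80 radiocarbon years, perhaps a century or two after calibration. Correcting it makes both people younger, and the younger one would need to move 1,600 years to leave the Mesolithic. Even a wholly marine diet would not do that.

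After burial, the collagen could have degraded or picked up carbon from soil or conservation treatment. Yields of 4% and C:N of 3.2 indicate good preservation, and the concordant ribs argue against patchy contamination. To make an 11,500-year-old individual appear 10,600 years old would take roughly 3–4% modern carbon surviving extraction. C:N alone cannot strictly exclude that, but it is unlikely in purified collagen of this quality, and nothing here points to it.

You can put both in the Mesolithic group. The individual near 10,600 cal BP is about 900 years inside its older boundary, and the one near 9,600 cal BP is near its middle. Recalibrating with IntCal20 is sensible for the final comparison, but should not change either assignment.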